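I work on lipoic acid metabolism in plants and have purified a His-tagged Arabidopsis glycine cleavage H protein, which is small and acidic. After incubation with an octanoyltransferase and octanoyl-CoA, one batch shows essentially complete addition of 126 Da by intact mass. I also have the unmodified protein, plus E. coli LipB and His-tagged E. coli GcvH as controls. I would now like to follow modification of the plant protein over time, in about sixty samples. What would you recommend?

Time courses like yours arise as the enzyme moves an octanoyl group onto one lysine, so every aliquot holds a mixture of two forms with nearly equal masses. It is natural to dismiss SDS-PAGE for such a pair, but small acidic proteins bind SDS poorly and do not migrate as their masses predict. His-tagged E. coli GcvH runs visibly faster once octanoylated, and at 12% acrylamide its two forms separate better on SDS gels than on native gels. Your plant protein may behave differently, so test it first.

1. Make a positive control with 5 µM LipB, 25 µM E. coli GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Leave it for two hours at 30 °C.
2. For each acceptor, run the unmodified form, the modified form and their mixture on both 12% SDS and native gels. Vary the load and running time. On the SDS gel, the lower E. coli band is product.
3. Choose whichever gel resolves the plant pair better, and let the standards, rather than the ladder, identify its product. If neither works, move to HPLC.
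4. Sample your reaction frequently for thirty minutes and again at two hours, extending this if it is slow. Include a no-enzyme control. For SDS gels, quench straight into SDS loading buffer at 1× final and freeze at −20 °C. Native gels need a quench without SDS.
5. Divide the product band's intensity by the sum of both H protein bands in that lane, excluding the enzyme. Calibrate against known mixtures before treating this as quantitative.
6. Check a few separate aliquots, stopped in 0.1% trifluoroacetic acid, by C18 HPLC with an acetonitrile gradient and detection at 220 nm. Assign peaks with your standards, and prefer this route for kinetic constants.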